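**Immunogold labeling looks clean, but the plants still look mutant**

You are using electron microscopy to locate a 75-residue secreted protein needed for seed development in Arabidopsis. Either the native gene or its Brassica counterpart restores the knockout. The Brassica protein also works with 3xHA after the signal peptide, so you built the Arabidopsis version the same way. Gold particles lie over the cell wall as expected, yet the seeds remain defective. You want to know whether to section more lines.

**Likely cause:** The tag may have inactivated the protein. Interchangeable orthologs can differ in terminal packing, surface charge and processing, so an insertion that spares one can disable the other. An inactive fusion can still reach the wall and collect gold.

**Remedy:**

1. Pause sectioning. Count normal seeds in several tagged lines, wild type, the knockout and the untagged complement.
2. Check secretion and size by western blot. If several lines secrete intact protein without rescue, replace the construct, since further lines cannot repair it.
3. Try a shorter tag and a different insertion site in parallel. Require rescue from each, and allow for all of them failing.
4. Keep the working Brassica fusion growing. If no Arabidopsis fusion rescues, section those plants and label the micrographs as showing a surrogate.
5. Confirm the location by fractionating wild-type tissue and blotting for the untagged protein, with compartment markers and a cell rupture control. An antibody that binds only denatured protein is sufficient.

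How often orthologs differ this way is unknown, so test each fusion.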